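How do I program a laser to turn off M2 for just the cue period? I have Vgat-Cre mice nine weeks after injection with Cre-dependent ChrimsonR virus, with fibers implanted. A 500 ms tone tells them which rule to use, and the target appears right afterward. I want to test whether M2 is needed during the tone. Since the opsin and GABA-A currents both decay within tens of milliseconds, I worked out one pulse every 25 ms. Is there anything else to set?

Your calculation may overshoot the necessary rate about fourfold. The network can recover far more slowly than those currents decay, so 40 Hz risks suppressing target processing, which you would then blame on the tone. Try pulses 100 ms apart (2 ms, 635 nm, 2 mW at the cable tip). Support for that setting is narrow, so compare 5, 10, 20 and 40 Hz with an awake optrode recording. Take the lowest rate that nearly eliminates firing and lets it return quickly. Slow down if silence lingers, and speed up if spikes escape between pulses.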